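How can a survey record change where none has occurred?

Ecologists revisit plots to find out where pikas live. Occasionally they judge old droppings fresh, or place a neighbour's call inside an empty plot. If every record is believed, animals seem to arrive and depart more often than they do.

Yeast geneticists look for stretches where a hybrid has lost one parent's DNA variants. Among thousands of markers, short false stretches appear, probably through genotyping errors, and swell the count of a rare event.

Both tallies accept misread ordinary cases as events.

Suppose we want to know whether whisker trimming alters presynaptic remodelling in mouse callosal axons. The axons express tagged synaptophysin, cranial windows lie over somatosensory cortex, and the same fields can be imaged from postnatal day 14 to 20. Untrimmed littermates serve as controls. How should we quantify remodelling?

Comparing visits invites us to call every discrepancy an event, even when something ordinary produced it.

| Field | Ordinary case | False event |
|---|---|---|
| Pikas | Empty plot with old droppings | Arrival |
| Yeast | Unchanged, miscalled markers | Lost variants |
| Axons | Surviving punctum in a new position | One loss plus one gain |

At these ages puncta move, split and merge within minutes. Daily matching therefore overestimates turnover, probably most in the youngest mice, and an effect of trimming on mobility could pass for synapse replacement. Geneticists can discard short stretches, but a size filter fails here because large puncta move too.

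Use daily stacks for net density change, counting the same volume with fixed settings. Follow individuals only in movies, with a stack every 30 seconds for up to 30 minutes, and compare movement, splitting and merging between groups.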